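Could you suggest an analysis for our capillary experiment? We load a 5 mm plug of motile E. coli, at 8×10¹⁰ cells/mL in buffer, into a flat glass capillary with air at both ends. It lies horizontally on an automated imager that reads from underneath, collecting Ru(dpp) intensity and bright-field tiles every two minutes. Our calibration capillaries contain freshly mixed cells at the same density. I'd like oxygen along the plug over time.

Dye intensity read from below tracks oxygen reliably only where cells remain vertically mixed. Oxygen should penetrate about 300 µm from each meniscus. Beyond that, your bacteria will stop and coat the capillary floor, darkening the signal so that the middle seems aerated. Freshly mixed standards won't reliably cancel this.

1. At every time point, mark both ends of the settled stretch in bright field, and verify loss of swimming with a stronger objective.

2. Report that stretch as inferred anoxic and leave its intensities unconverted. Until it forms, use the entire plug.

3. In the two motile end zones, average background-corrected signal by distance from the meniscus, flagging any dense band there.

4. Divide by the aerated signal to get F, and apply c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ from your anoxic standard. Use an empirical curve for nonlinear quenching. Sum only these zones for totals.

Each profile should fall to about zero where settling starts. If it doesn't, ask whether something else stopped the cells. Lifetime imaging would let you test the middle directly.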